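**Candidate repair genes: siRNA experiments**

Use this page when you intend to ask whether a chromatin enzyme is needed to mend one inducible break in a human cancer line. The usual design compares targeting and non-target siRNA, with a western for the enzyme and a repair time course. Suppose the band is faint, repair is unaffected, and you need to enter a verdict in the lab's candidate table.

1. **Enter "unresolved" for now.** At a single break in human cancer cells, SIRT1 can retain substantial chromatin immunoprecipitation (ChIP) signal despite strong bulk knockdown, its recruitment just lowered or slowed. For other enzymes this is unsettled, so measure their depletion at the break.

2. **Harvest both siRNA groups throughout repair.** Begin with uninduced cells and 0, 4, 16, 24 and 48 hours after inducer washout. Delayed recruitment looks like none if you stop early.

3. **Crosslink twice at room temperature.** Use 0.5 mM disuccinimidyl glutarate for 30 minutes, then 1% formaldehyde for 10 minutes, to help retain indirectly bound proteins.

4. **Sonicate and blot an aliquot.** Bulk and local readings then describe the same material.

5. **Run ChIP near the break for the enzyme and its substrate mark.** This is the essential step, because it shows what the blot misses. Normalize to input and compare with repair at every harvest.

6. **Update the table.** "Dispensable within assay sensitivity" requires clear control recruitment, which shows that the ChIP works, and none throughout in knockdown cells. For a candidate that is still recruited, keep "unresolved" and try a knockout or degron, repeating steps 2 to 5.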